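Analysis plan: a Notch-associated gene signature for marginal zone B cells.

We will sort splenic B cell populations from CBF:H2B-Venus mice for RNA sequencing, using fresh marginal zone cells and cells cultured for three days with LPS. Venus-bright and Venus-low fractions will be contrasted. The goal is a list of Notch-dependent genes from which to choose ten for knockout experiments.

Group definitions. Fractions will be named by fluorescence alone, and Venus-low cells will not serve as an assumed Notch-off control. About half of marginal zone B cells in this strain are dim despite high Hes1. They contain more Irf4 and Blimp1 and are more often Ki-67-positive, so a raw contrast risks filling the list with differentiation and proliferation genes.

Matching. Cultures will be labeled with CellTrace Far Red, and each bright and dim pair will be sorted from one dye peak and one CD138/B220 gate. Division matching alone is insufficient because, in LPS, cells further along plasma cell differentiation are more often Venus-low within a generation. Fresh cells will be gated as CD21-high, CD23-low.

Target measurement. A parallel aliquot of every fraction will be stained for intracellular Hes1. This establishes target expression, although Hes1 also responds to other pathways.

Selection rule. We expect both fresh fractions to be Hes1-high, in which case that contrast will be excluded from the signature. Knockout candidates will come only from matched pairs in which Hes1 is lower along with Venus.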